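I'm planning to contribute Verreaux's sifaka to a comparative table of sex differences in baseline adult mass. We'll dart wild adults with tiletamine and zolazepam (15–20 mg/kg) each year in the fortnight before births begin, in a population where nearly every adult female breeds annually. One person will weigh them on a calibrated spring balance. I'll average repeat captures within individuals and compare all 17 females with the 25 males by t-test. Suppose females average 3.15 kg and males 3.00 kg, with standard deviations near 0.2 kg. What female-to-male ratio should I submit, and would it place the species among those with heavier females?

Taking the numbers as given, I get 3.15/3.00, or 1.05. The standard error of the 150 g difference is about 63 g, giving t near 2.4 and p near 0.02. So the females would probably be heavier at capture, but I need to know whether that represents baseline mass.

The timing worries me. In the fortnight before births begin, in a population where nearly every female breeds, almost all the females will be in late pregnancy. To erase the difference, pregnancy would need to add 150 g, about 5% of body mass. Lemur infants are small, but a newborn sifaka still weighs roughly 100 g. Adding placenta, fluid and an enlarged uterus, and allowing for females still some weeks from delivery, I would roughly estimate 100–200 g. That is the size of the entire effect. Even subtracting 50 g would bring t down to about 1.6. Averaging repeat captures won't help, because each year reproduces the same bias.

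I also wonder about season, since births fall in the dry months, when both sexes lose mass, possibly by different amounts. That could shift the ratio either way, so I wouldn't trust a simple subtraction to supply an exact baseline, although it doesn't remove the pregnancy problem.

I therefore wouldn't submit 1.05 as baseline or classify the species as having heavier females on this evidence. My best estimate is about 1.00, with plausible pregnancy corrections giving roughly 0.98–1.02 before sampling error, which suggests sexes of similar mass. For a number to submit, I would weigh both sexes in the same period after weaning and before conception, or use existing records of nonpregnant females and males from the same season. If the schedule cannot change, I would report 1.05 explicitly as a late-gestation ratio and keep it out of the baseline comparison.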